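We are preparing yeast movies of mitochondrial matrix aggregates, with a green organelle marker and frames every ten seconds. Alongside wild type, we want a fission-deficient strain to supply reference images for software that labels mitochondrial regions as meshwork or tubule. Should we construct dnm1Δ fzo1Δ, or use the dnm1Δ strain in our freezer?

Knocking out one process can be deceptive if a second produces the same measured outcome and gets mistaken for it. In retention experiments, that is the trouble with dnm1Δ: continued fusion makes nets, which concentrate aggregates and can disguise the defect caused by losing fission.

The error depends on reading aggregate retention as evidence about fission, though. You want examples of shape, and a morphology control is exactly what the single mutant is good for. The double mutant stays tubular and would give your software little meshwork to learn from.

Take dnm1Δ from the freezer. Image it and wild type with the same marker and settings, outline nets and tubules by hand, and reserve some annotated cells for testing the software.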